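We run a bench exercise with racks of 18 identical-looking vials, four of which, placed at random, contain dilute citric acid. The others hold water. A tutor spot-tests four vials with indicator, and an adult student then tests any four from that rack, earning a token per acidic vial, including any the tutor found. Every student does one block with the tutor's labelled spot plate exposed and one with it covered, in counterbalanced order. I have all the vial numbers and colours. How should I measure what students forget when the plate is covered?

Classify each student's strategy in each block before comparing token totals. Among racks where the tutor tested some water, count how often the student chose precisely the tutor's four vials. Call half or more habitual copying, and check nearby thresholds. Do likewise for avoiding all four, among racks where the tutor found acid.

Covering the plate can turn a few well-practised students into imitators who retest even the negatives. They remember all four positions, yet a paired comparison of means would count their lost tokens as forgetting. Using students as their own controls does not help, since the same person can switch approach between blocks.

Next, check that tutor success was similar across blocks. Calculate expected tokens lost as (1−p)M + pF, where M counts known acids skipped, F counts known waters retested, and p = (4−h)/14 when the tutor found h acids. Describe the covered-minus-exposed difference with and without the copiers. If it mostly disappears, it is concentrated in those students.

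Evidence on how often this happens at a bench is thin, so rely on your own counts. To learn why they copy, ask about their goal and test recall of positions and colours separately.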